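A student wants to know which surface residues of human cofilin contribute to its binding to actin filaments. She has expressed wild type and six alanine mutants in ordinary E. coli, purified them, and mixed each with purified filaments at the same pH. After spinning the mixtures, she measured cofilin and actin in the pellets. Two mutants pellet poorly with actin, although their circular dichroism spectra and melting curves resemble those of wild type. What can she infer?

Below saturation, bound protein scales roughly with concentration × fraction able to bind × affinity. In animal cells, a substitution could shrink that fraction by increasing inhibitory phosphorylation, which cofilin receives at S3. Separating this from affinity would require pairing each mutation with S3A.

These proteins, however, were purified from E. coli, and the assay contains no kinase. S3 is unphosphorylated throughout and folding appears preserved, so the fraction cancels between samples.

She should therefore divide pelleted cofilin by pelleted actin and compare directly with wild type at matched concentrations. Both residues probably contribute to binding.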